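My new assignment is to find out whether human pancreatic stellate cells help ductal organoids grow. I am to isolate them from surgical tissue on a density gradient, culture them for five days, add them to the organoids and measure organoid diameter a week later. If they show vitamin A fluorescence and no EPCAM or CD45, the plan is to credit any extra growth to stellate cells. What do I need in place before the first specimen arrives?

An organoid's growth reflects all the cells I put beside it, and those are whatever floats in the gradient band and then survives culture. Neither step establishes identity. In young female C57BL/6J mice, day 5 modified Apte preparations contain mesothelial cells as well as fibroblasts. Mesothelium generally lacks EPCAM and CD45, so my exclusion stains would miss it. Adding Fabp4, Pdpn or Pdgfra RNA is no solution, since both mouse populations express them.

The mesothelial content of human preparations is unsettled, so I will regard mine as being of unknown purity. What I need most is a direct count on the day the cells join the organoids.

1. Borrowing the mouse conditions, I will seed 5.0 × 10^5 cells per 35 mm dish in DMEM/F12 with 10% FCS and 1% antibiotics. An aliquot goes on chamber slides, and everything gets fresh medium on days 2 and 4.
2. When I assemble the co-cultures on day 5, I will fix the slides for 15 minutes in 4% paraformaldehyde and permeabilize for 5 minutes in 0.4% Triton X-100.
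3. GPM6A is the first mesothelial marker to try, paired with a human fibroblast marker. Primaries stay on overnight at 4°C, and secondaries for 2 hours at room temperature.
4. I will stain known human mesothelial cells in parallel. I expect them to be positive, and will change the antibody if they are not. Then I will count both populations against total nuclei.

With mouse cells I would also sort on SCA1, but it has no direct human equivalent. Any human sort I try will get the same day-of-use GPM6A count.

Today I will order the antibodies and control cells. Each donor's organoid result will carry its mesothelial percentage, and I will credit growth from preparations containing mesothelium to a mixed stromal culture.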